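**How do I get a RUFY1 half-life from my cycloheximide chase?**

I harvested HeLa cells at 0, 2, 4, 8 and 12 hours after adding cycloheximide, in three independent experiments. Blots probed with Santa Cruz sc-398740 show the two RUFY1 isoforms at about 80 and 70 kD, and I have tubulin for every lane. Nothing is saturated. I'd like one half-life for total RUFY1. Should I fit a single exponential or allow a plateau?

**Best answer**

Fit the 80 kD band alone. In HeLa, the 70 kD band seen with sc-398740 survives RUFY1 knockdown, so it counts as non-specific even though it matches the short isoform's size.

This matters more than your choice of model. If that band were stable and supplied half the starting signal, the sum would never fall below 50%, however quickly RUFY1 decayed. You could mistake that floor for a protected pool.

1. Box the upper band, keeping the lower one out of both signal and background boxes.
2. With bands bright on dark, calculate S = area × (band mean − background mean).
3. Divide by tubulin, then by the same ratio at time zero.
4. Fit y = exp(−kt) to each experiment and calculate half-life = ln(2)/k. If the signal never approaches half, report it as longer than 12 hours.

Call the result the half-life of long-isoform RUFY1, since these blots cannot give a total. Evidence for the cross-reaction is limited, so check your lot with an siRNA targeting all isoforms. Only the upper band should fade.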